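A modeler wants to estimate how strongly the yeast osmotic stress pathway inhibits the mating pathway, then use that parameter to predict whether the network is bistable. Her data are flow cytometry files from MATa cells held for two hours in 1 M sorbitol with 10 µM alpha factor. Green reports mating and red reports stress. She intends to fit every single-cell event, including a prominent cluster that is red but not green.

**1. What could inflate the inhibition parameter?**

Death could. Sorbitol with pheromone can kill around a third of cells, and dead cells may glow red while making no green, imitating a second stable state.

**2. Which data should she fit?**

She should repeat the experiment in 0.75 M KCl, where far fewer die, and fit only cells identified as alive independently of both reporters.

**3. How does she confirm survival?**

Since strains may differ, she should stain the doubly treated culture with 0.01% methylene blue and divide blue cells by several hundred total cells counted.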